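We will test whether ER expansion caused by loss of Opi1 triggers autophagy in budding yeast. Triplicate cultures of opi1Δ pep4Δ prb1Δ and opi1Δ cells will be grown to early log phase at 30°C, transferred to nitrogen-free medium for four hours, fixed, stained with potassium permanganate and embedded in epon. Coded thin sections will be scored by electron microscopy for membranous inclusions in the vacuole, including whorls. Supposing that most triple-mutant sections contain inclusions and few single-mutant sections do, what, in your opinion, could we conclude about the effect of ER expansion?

Scoring vacuolar inclusions by electron microscopy is a method built around starved, protease-deficient yeast. It relies on two properties: starvation drives material into the vacuole, and the absence of Pep4 and Prb1 prevents its destruction. Cells with an ordinary amount of ER fill their vacuoles with autophagic bodies under these conditions within a few hours. To reveal an additional trigger, the method needs a comparison in which that trigger is the thing that varies.

Here both strains lack Opi1, so both have expanded ER, and both are starved. They differ only in their ability to degrade what reaches the vacuole. Identical rates of delivery would therefore give many inclusions in the triple mutant and few in the single mutant. This effect is easily large enough to explain the entire result, since four hours without nitrogen should put inclusions in most protease-deficient cells whether or not Opi1 is present.

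Scoring whorls separately would help, because permanganate shows membranes well and whorls are more suggestive of ER uptake than ordinary autophagic bodies are. However, whorls formed at a basal rate would also be preserved by the protease deletions, and their appearance alone does not establish an ER origin.

The result would thus show that membranous material reaches the vacuole in starved opi1Δ cells and is normally cleared in a protease-dependent way. It would allow no conclusion about the effect of ER expansion. The informative comparison is opi1Δ pep4Δ prb1Δ against OPI1 pep4Δ prb1Δ during growth in nitrogen-replete medium, with starvation kept as a positive control. Whorls and autophagic bodies should be counted separately per vacuolar area, ideally alongside an ER reporter such as Sec63-GFP cleavage in protease-competent strains. An excess in opi1Δ would show that loss of Opi1 promotes delivery, and its disappearance when expansion is prevented would implicate ER size itself.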